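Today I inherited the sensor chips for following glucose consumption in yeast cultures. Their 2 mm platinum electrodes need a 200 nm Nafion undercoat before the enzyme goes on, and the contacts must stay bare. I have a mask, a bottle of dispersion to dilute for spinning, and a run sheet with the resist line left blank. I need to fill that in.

My first thought is 2 µm, but what will those walls actually face? At about 0.3% solids by volume, my 200 nm film starts as nearly 70 µm of liquid. Low walls would stay covered late into drying, inviting a continuous skin that tears during liftoff. I'll specify 15–20 µm of AZ 4620, so the walls surface while the dispersion still flows and each pad dries separately. Only one laboratory's experience supports this, with no known minimum height, so I'll inspect a coupon for lost or joined pads first.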